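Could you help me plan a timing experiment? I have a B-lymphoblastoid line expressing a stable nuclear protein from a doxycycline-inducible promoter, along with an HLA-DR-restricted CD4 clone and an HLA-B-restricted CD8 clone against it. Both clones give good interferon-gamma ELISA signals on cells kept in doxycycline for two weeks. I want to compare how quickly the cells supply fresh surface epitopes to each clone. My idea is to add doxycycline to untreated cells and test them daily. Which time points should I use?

Use your two-week cultures instead, remove their existing epitopes with acid, and time the return. Class II draws slowly on accumulated protein, so starting from induction can add days of lag and make replenishment look slower than it is. Class II is considered resistant to acid washes of one to three minutes, but a longer, cold treatment can remove recognition of both classes while leaving these cells able to present again.

1. Wash the cells in PBS and reserve half as unstripped controls.
2. Gently resuspend the others in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
3. Neutralise with excess complete medium and wash several times.
4. Fix an aliquot of each group at once. Reculture the rest in doxycycline, sampling at perhaps 4, 8, 12, 24, 48 and 72 hours.
5. Fix every sample in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Unfixed targets would keep replenishing during the assay.
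6. Start with 100,000 targets and 2,000 T cells per well, and measure interferon-gamma after 18 hours. Titrate peptide to confirm that responses are below saturation.
7. For each clone and time, calculate (stripped − background)/(unstripped − background), using antigen-negative cells for background.

The first value should be near zero for both clones. If it is not, adjust the acid exposure before interpreting recovery. Check viability after stripping and reculture, and confirm that stripped cells pulsed with peptide still stimulate each clone.

These checks matter because the evidence covers only a few class II epitopes, and the survival data are limited. Compare the two curves as recovery of T cell recognition, since the assay does not measure physical peptide removal.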